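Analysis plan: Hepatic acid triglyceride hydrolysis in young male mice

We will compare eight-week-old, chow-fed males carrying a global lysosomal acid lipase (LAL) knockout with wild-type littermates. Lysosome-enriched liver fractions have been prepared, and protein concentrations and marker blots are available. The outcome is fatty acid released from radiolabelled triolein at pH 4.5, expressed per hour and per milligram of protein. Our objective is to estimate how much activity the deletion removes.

Measured hydrolysis combines LAL, which requires anionic phospholipids for full activity, with lipases that do not. A conventional phosphatidylcholine-only substrate could consequently show almost no loss in knockouts.

Our primary endpoint will therefore use 300 µM triolein emulsified with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) plus 17 µM bis(monoacylglycero)phosphate. We will report the mean genotype difference and its 95% confidence interval.

Because complete masking is sparsely documented, parallel aliquots will receive substrate made with 45 µM phosphatidylcholine alone. That secondary endpoint addresses the other lipases, and equality there will not be interpreted as preserved LAL.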